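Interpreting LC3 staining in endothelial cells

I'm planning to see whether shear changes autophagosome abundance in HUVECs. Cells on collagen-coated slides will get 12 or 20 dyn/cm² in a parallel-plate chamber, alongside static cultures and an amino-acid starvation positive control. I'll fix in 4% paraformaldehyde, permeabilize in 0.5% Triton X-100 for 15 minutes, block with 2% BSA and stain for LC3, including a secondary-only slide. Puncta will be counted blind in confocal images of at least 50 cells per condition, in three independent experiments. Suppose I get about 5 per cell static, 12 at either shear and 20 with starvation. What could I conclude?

LC3 is lipidated onto autophagosome membranes, so puncta give a snapshot of how many of these structures a cell holds. Triton can extract some LC3, but all slides are processed alike, and the fourfold starvation response would show that your staining detects an increase.

Provided the secondary-only slide is clean and the pattern holds across the three experiments, you could conclude that shear raises LC3-positive autophagosome abundance about 2.4-fold, with no evident difference between 12 and 20 dyn/cm². Use the experiments as your replicates for statistics. Faster formation and slower clearance can both raise the count, so a further claim about flux would need a bafilomycin comparison, but your abundance question would be answered.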